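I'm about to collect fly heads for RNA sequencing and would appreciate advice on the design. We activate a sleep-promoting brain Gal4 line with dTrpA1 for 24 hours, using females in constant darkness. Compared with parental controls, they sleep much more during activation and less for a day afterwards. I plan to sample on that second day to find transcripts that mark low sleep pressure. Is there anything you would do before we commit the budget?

Sequencing now could give you a list of "low sleep pressure" genes that really reflects an aftereffect of stimulating the ventral nerve cord. Brain drivers often label the cord, and cells there may cause the later decrease even though brain cells induce the sleep. Your parental controls cannot distinguish these explanations.

First compare driver > dTrpA1 females with and without tsh-Gal80, giving each its own parental controls. Confirm with GFP, at matched settings, that Gal80 clears the cord and spares your target. Run them together in darkness through a 22°C baseline, 24 hours at 29°C and a full recovery day. For activation and recovery separately, subtract the control's change from baseline from the experimental change, then test whether Gal80 alters that difference.

If equally strong induction leaves no decrease, your samples would not represent a homeostatic rebound. If both phases survive, low pressure is plausible but unproven. If neither does, the brain target alone cannot be credited. Support for this dissociation is limited, so check your own line before changing the project.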